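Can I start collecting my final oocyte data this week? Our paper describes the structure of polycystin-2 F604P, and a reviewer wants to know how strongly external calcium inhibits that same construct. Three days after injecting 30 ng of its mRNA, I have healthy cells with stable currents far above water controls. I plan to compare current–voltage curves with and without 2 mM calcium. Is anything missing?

Go ahead on day 3. A week of incubation and about 90 ng of mRNA become important when you need wild-type polycystin-2, which can look silent earlier. F604P misleads when it stands in for wild type, particularly in polycystin-1 experiments. Your question concerns the mutant itself, and its current is already clear.

Keep the 30 ng dose. Run the same voltage steps in each oocyte without added calcium, with 2 mM calcium, and after washout. Subtract the matching water-control currents, calculate fractional inhibition at each voltage, and report it for F604P.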